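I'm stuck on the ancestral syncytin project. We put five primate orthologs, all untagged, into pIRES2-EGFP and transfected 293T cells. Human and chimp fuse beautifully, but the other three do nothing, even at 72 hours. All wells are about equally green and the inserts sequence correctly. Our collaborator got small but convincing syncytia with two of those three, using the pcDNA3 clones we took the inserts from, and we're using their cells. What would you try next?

I'd go back to pcDNA3. A downstream IRES-GFP can make a weak fusogen look inactive while strong ones like human and chimp still fuse. The cause isn't certain, but it may lower upstream expression below a fusion threshold. GFP is translated separately, so equal GFP doesn't mean equal syncytin.

Compare both backbones side by side for all five, monitoring pcDNA3 transfection with a GFP plasmid in parallel wells. If you cotransfect it instead, use a tenth of the DNA and check that the weak orthologs still fuse. Include empty vector, transfect at 70 to 80% confluence, and score with Hoechst and phalloidin at 24 and 48 hours.

- If only pcDNA3 works, use it throughout. Check whether subcloning also lost the Kozak sequence or added an upstream ATG.
- If neither works, borrow your collaborator's DNA preps and protocol, and try cotransfecting the receptor (ASCT2 for syncytin-1, MFSD2A for syncytin-2).

The third ortholog may really be inactive, but retest it in pcDNA3 and confirm surface expression before concluding that.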